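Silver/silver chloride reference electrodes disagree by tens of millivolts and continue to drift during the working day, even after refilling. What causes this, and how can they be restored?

Since refilling hasn't helped, the likeliest cause is a clogged junction, followed by a damaged silver chloride coating. Measure each electrode against a good reference with the same filling, in one beaker of KCl, using a high-impedance voltmeter. Healthy ones agree within about 5 mV. Moving a suspect wire into a good body shows which part is at fault.

- A blocked frit gives slow, noisy or wandering readings. Soak it in warm deionized water to dissolve crystals, then flush with KCl. Replace it if it stays blocked or leaks quickly.
- A patchy or shiny wire needs recoating. Polish and rinse it, then anodize in 0.1 M HCl at about 0.5 mA/cm² for 30 minutes, until evenly dark. Alternatively, use household bleach for 15 to 30 minutes, kept away from acid, and rinse well.
- Mismatched fillings cause offsets, with 1 M and saturated KCl differing by nearly 40 mV. Fill them all from one batch of 3 M KCl saturated with AgCl, which protects the coating, and tap out bubbles.

Let them settle overnight in 3 M KCl, retest at the same temperature, and replace any that still drift. Store them wet and dark, and keep one solely for checking the others.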